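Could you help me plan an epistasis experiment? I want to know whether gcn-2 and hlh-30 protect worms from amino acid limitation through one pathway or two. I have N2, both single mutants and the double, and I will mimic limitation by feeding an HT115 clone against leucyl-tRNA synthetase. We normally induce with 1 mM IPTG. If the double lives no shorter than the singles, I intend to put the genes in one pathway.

Each survival curve will reflect both the damage from losing an essential enzyme and the animal's ability to compensate. Compensation probably works only while enough enzyme remains. At 1 mM, all four strains could die at the same early age, and the double would resemble the singles however the genes are connected. Your most important job is to find a knockdown mild enough to leave room for differences.

1. Grow the clone and empty vector overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline. Subculture with ampicillin only.
2. Induce portions with 0.1, 0.25 and 1 mM IPTG for one fixed period between 2 and 4 hours, and seed at equal density. Begin with plate IPTG matched to each culture, since 1 mM plates could undo the weaker induction. The plate dose needs checking in your hands.
3. Transfer worms at late L4, as earlier feeding can arrest development.
4. Find the dose at which N2 loses roughly 15–20% of its mean lifespan. A loss near 40% can conceal sensitivity.
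5. Run all four strains at the selected dose and a weaker one, each with identically induced empty vector.
6. Compare treated strains by log-rank test, and calculate each strain's fractional loss as 1 − (mean lifespan on RNAi / mean lifespan on empty vector).
7. Verify comparable knockdown by qRT-PCR.

Interpret the double only once each single mutant is measurably more sensitive than N2. Gaps may be only about a tenth of lifespan, so allow around a hundred worms or more per group. If everything dies early together, reduce induction, and if nothing responds, increase it. A double that matches the singles at both mild doses, while stronger knockdown can still shorten its life, is consistent with a shared pathway.

Support for any particular concentration is thin, so let your pilot decide.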